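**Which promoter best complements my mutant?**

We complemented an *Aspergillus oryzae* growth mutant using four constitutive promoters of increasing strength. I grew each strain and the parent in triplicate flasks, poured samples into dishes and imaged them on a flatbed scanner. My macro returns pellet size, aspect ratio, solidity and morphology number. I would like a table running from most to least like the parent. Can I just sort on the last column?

**Best answer**

That column can give a partly complemented strain the same score as an unrescued one. Morphology number behaves like (solidity/aspect ratio)^1.5. Modest expression may restore long hyphae on only parts of a pellet, and the resulting ragged border reduces solidity enough to cancel the gain in roundness.

Plot the columns separately in promoter order. Add the share of growth in pellets, calculated as 100 × pellet area / total fungal area, after confirming that your scanner detects loose mycelium. Build your table from each strain's differences from the parent in that share, diameter and aspect ratio. Calculate intervals across flasks, and show any ties or disagreements.

Next, put the low-solidity samples under a microscope, since a scan may not distinguish healthy projections from torn edges or thresholding errors. Healthy projections should cost a strain no places. Count solidity only where it visibly follows recovery.

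This explanation has limited support, from one *A. niger* gene, so that inspection also tests whether it applies to your species.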